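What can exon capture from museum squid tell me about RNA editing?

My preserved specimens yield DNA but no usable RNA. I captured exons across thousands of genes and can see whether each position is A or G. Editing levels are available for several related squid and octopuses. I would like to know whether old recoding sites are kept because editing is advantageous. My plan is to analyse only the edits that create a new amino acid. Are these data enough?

DNA is enough for the tested species, but keep the edits that recreate old amino acids too. Their history says that G used to be acceptable, which fits advantageous editing as well as repair. Instead, ask how much G you should find if editing offered no advantage.

For each museum lineage, define ancestral sites by editing in two other species, including one descended from the ancestor concerned, and average the levels. Keep your specimen out of conservation filtering.

Let N and S be the recoding and synonymous counts above 10% editing, and Nw and Sw those below 5%. Assuming weak sites favour A and stronger unwanted editing is removed at least as efficiently, NA = S × Nw/Sw caps the strong sites favouring A. You should then see at least NA × RN + (N − NA) × RS changes to G, where RN and RS are that lineage's background nonsynonymous and synonymous A-to-G rates. Simulate the sampling error in rates and counts. A clear deficit supports an advantage for the set as a whole, although short branches may reveal little.

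Different groups get opposing replacement patterns and nobody knows why, so swap reference species and, separately, alter your definition of ancestral editing.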